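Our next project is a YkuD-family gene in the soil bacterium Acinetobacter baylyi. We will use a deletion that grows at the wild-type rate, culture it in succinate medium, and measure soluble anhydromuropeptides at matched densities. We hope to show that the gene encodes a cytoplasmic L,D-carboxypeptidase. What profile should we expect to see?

Slow growth can distort turnover measurements, but your matched rates and densities make that an unlikely problem.

The harder issue is that you are sampling secondhand material. Anything recycled retains modifications from its earlier use, so its composition can change while the recycling machinery stays intact.

If you are right, anhydro-tetrapeptide should rise, with some tripeptide probably still arriving from the wall. In A. baumannii, however, losing the periplasmic L,D-transpeptidase also raises anhydro-tetrapeptide, because the wall then releases fewer tripeptide stems. I suspect the same in your species, in which case the hoped-for profile could endorse the wrong enzyme.

To separate an altered wall from failed trimming, look for UDP-MurNAc-tetrapeptide, which should accumulate in the latter case, provided that your Mpl ligase accepts tetrapeptides. Examine muramidase-digested sacculi for lost 3-3 links and tripeptide stems, remembering that redundant transpeptidases could mask this. Then repeat the comparison, on cells and supernatant, with the importer gene ampG deleted from both strains. A cytoplasmic enzyme's effect on anhydro-tetrapeptide should vanish, while a periplasmic one's should persist.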